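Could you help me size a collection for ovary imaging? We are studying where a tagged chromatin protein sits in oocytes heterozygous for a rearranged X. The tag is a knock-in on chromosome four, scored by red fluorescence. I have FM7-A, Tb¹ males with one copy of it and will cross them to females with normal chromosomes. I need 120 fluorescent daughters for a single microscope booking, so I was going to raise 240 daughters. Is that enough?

It is probably too few, and you should measure the yield before booking. FM7-A comes in two separable parts. Ts(1) bears the visible markers, and Ts(4) is an unmarked fourth chromosome carrying the X tip and rDNA.

1. Rewrite the fathers as Ts(1)/Y; Ts(4)/tag. Every regular daughter receives Ts(1). Those receiving the tag normally miss Ts(4), leaving them with one X tip and probably poorer survival.

2. Do not try to raise the yield with homozygous fathers. Without Ts(4), these males die unless they have another source of the tip, such as Dp(1;f)1187.

3. Make a provisional estimate. The fluorescent fraction of daughters is p = tv/(tv + 1 − t), where t is the share of Ts(1) sperm carrying the tag and v is the relative survival of the resulting daughters. Setting both to 0.5 gives one third, so you would screen 120/p = 360 daughters.

4. Run a pilot, which is the step that matters most. That survival value is rough, and t has not been measured. Because rDNA mediates X–Y pairing, Ts(4) might tend to move away from the Y, sending the tag mostly to sons. Use your intended food, temperature and density, count until eclosion ends, and record the sexes separately.

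5. Calculate a binomial confidence interval for the fluorescent fraction among daughters, and divide 120 by its lower limit. If that limit were 0.15, you would raise 800 daughters. Divide by the pilot's daughters per bottle to get the number of bottles.

6. If that is impractical and another rearranged X would serve, switch to FM7c and make the tag homozygous, which eliminates any lingering Ts(4).

7. Verify the replacement by crossing balancer females to males homozygous for a recessive fourth-chromosome marker and backcrossing the balancer daughters. An intact balancer gives the marker phenotype in about half the balancer sons, whereas the translocation gives essentially none.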